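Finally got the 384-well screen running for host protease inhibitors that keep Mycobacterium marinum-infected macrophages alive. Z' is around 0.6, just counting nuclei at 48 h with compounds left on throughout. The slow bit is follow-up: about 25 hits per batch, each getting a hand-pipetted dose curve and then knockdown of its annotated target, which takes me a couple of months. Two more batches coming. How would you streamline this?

I would first test every hit against M. marinum without macrophages. With compounds present throughout, an antibiotic scores just like a host-directed hit, and could cost you months on an irrelevant knockdown.

Pool the hits from all three batches if timing allows, then triage:

- Make one eight-point, threefold dilution plate, using a dispenser or multichannel, and stamp it into every assay in duplicate.
- Measure growth in 7H9 at 30 to 32 °C for three to five days, with rifampicin as a control. Set aside compounds that inhibit near their protective concentration.
- In parallel, run infected and uninfected macrophages, adding a dead-cell dye and fluorescent bacteria. Protection at unchanged burden suggests host tolerance or a blocked bacterial killing mechanism, while reduced burden could mean host restriction, an intracellular antibacterial or blocked virulence.
- For the survivors, test two structurally unrelated inhibitors of each annotated target and check that your macrophages express it. Annotations are unreliable at screening concentrations.
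- Take the best three to five targets into arrayed CRISPR together, with three guides each, or siRNA if editing is poor.

Always test the compound in the knockout too, since continued protection means another target is involved. That could be another host enzyme, or possibly a bacterial protease that the broth test misses because growth does not need it. Before assuming a bacterial target, check whether M. marinum secretes a protease of that class and whether the compound inhibits it.

If many hits share a few targets, go straight from the broth test to that CRISPR panel. Triage should take two to three weeks.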